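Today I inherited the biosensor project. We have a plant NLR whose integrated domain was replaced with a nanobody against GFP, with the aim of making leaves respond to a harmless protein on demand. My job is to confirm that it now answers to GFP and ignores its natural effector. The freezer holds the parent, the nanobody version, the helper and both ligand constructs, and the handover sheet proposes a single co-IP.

What would an effector band mean here? The beads recover anything attached anywhere on the sensor, including through bridging proteins, and everything outside the nanobody is still the natural receptor. I could discard a perfectly selective sensor if I demanded an empty lane.

Before infiltrating, I will therefore clone a version with nothing in the nanobody's position, fusing the neighbouring domains. It goes on the first blot beside the parent and sensor, each paired with GFP and with the effector at comparable input levels. I will also check both ligands against purified nanobody by gel filtration.

The pass mark has to be activation. With the helper present, GFP should cause cell death and the effector should not, although the effector must still activate the parent. Patches lacking ligand or helper should stay healthy. If that holds, an effector band that survives deletion, without nanobody binding, is merely unproductive association.

The precedent is thin and comes from rice receptors expressed transiently. I cannot assume our sensor does the same, but the deletion will show me.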